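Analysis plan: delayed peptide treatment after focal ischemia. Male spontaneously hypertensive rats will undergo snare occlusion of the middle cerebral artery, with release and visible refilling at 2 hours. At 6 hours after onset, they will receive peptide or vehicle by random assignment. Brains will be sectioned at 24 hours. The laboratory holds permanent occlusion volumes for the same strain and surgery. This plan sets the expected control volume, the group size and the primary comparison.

Expected volume. The vehicle mean will be assumed to equal roughly the laboratory's permanent mean. That assumption can fail when flow returns at around 6 hours, when reperfusion may enlarge the one-day infarct to about 1.5 times the permanent size. Here, only the injection occurs at 6 hours. Flow returns at 2 hours, within the period when release gives about the permanent volume, so no upward adjustment applies. Because reports on release timing vary among laboratories, the first vehicle animals will be checked against the assumed mean.

Group size. Each arm will contain 16 × (SD / target difference)² + 1 rats, rounded up, plus an allowance for exclusions. This provides about 80 percent power at a two-sided 5 percent level. Existing records will supply the initial SD.

Outcome. Infarct volume will be contralateral hemisphere area minus surviving ipsilateral area, multiplied by section thickness and summed across sections. Swelling will be reported separately.

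Comparison. Peptide and vehicle will be compared by a two-sample t test, with the mean difference and its 95 percent confidence interval.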